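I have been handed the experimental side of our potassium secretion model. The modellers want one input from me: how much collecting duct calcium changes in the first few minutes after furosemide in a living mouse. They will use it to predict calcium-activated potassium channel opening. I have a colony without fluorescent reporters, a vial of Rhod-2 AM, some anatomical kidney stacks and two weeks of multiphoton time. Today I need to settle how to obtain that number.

The usual shortcut is to inject beneath the capsule, but that would give me glowing proximal tubules and nearly dye-free collecting ducts. Sulfinpyrazone would not rescue them. I could end up handing the modellers a zero that only meant failed loading, so I need micropuncture.

First I will exteriorise and steady the kidney, leaving room for the manipulator. I will dissolve the dye in DMSO, bring it to 100–200 µM with saline, and fill a sharp pipette with a tip of a few micrometres. An intravenous bolus of filterable green tracer will reveal distal segments, which fill late. I will infuse slowly into or just beside them at several sites. If the capsule blisters, I am too shallow. Then I withdraw and allow 30 minutes for de-esterification.

The support for this is qualitative, and neither tip position is known to be better, so I must judge loading myself. I want branching, cobblestone ducts with continuing flow and cytoplasm clearly brighter than in uninjected areas. I will adjust dose and site accordingly, discarding damaged cells and those with mitochondrial dots.

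My other risk is a falsely large number. These cells can peak at around three times resting fluorescence on their own, so I cannot simply take the maximum after dosing. After confirming that the signal holds for eight minutes, I will record four before and four after furosemide at 1 Hz. For each cell, I will subtract background and divide by the level between peaks. Changes in mean signal and peak frequency get averaged per mouse and compared with vehicle. Local ATP comes last, before I label anything unresponsive.

Furosemide increases flow, which can itself raise calcium, so I will log luminal diameter. The modellers will receive a vehicle-corrected relative fluorescence change with its uncertainty, flagged as possibly flow-mediated. I will omit the responding fraction because uneven loading distorts it. Longer time courses would call for a genetically encoded indicator.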